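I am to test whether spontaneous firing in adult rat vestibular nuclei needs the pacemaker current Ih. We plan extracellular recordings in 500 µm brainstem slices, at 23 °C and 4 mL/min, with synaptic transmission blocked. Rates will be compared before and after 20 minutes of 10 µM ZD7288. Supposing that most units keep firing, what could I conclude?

I would be judging a negative from one look, on a schedule typical of quicker preparations. Until a slow response arrives, it is indistinguishable from none. Prion researchers face this with cultured brain slices: an endpoint adapted from tissue that overproduces prion protein finds normal tissue undamaged, although it loses neurons weeks later.

My 20 minutes comes from thin, warm slices. If block is still developing in my thick, cool ones, I will label dependent neurons resistant. So continued firing would settle very little.

In similarly thick adult spinal slices at room temperature, this concentration can need 70–90 minutes to remove nearly all Ih, probably in part because it penetrates slowly. For brainstem, that is only a suspicion. I will voltage-clamp a few neurons at my recording depth, temperature and flow, and find when block levels off near completion. Until then, I will budget 90 minutes of drug, count spikes in the last five, and run equally long vehicle recordings.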